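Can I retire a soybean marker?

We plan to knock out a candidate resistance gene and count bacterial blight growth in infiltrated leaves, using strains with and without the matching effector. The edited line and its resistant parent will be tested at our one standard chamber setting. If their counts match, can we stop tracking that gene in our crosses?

That single chamber setting is what stands out. In Arabidopsis Col-0, an RPS4 knockout looks fully resistant at 22°C yet is fully susceptible at 24°C, where wild type resists. Not every lab finds this, and it isn't established for soybean, so test your own lines. Try growing and infecting both at your standard temperature and a warmer one that leaves the parent resistant. Compare how far the effector lowers log counts. If the edit costs more protection when warm, measure its effect there. Keep the marker until you've checked.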